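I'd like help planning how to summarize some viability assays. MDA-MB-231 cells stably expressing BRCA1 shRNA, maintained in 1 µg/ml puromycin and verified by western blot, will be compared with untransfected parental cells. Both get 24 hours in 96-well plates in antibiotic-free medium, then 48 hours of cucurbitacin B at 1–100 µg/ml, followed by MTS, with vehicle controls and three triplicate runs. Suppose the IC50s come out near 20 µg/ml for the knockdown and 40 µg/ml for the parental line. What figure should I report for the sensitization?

Only the knockdown line has been kept in puromycin, which could matter if that stress carried into the assay. However, those cells are resistant, spend 24 hours without antibiotic before dosing, and are normalised to their own vehicle wells, so carryover is unlikely to shift the IC50 appreciably.

Report about twofold sensitization (40/20), equivalent to a 50% lower IC50. Fit each run separately, calculate its parental-to-knockdown ratio, and give the geometric mean with a 95% confidence interval, using n = 3. Describe it as the BRCA1-shRNA line relative to parental cells, since assigning the shift specifically to BRCA1 would take a non-targeting shRNA control or a rescue.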